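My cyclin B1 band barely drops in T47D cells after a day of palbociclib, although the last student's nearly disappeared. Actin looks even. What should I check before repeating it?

Check the palbociclib first, since a weak dose is my best bet. Compare your concentration and timing with the student's notebook, and make fresh stock, as it can precipitate in DMSO. Cyclin B1 falls late, so 24 hours can be borderline.

Meanwhile, blot your leftover lysates for phospho-RB (Ser807/811) and total RB. If phospho-RB has gone, the drug worked, so try a shorter exposure in case cyclin B1 was saturated, then treat for longer. If it persists, suspect the dose or the cells. If it's weak even in vehicle, your controls were probably too confluent to cycle.

For the repeat, treat at 30 to 40% confluence with 250 nM and 1 µM, harvesting at 24 and 48 hours. If that fails, thaw an early, authenticated vial.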